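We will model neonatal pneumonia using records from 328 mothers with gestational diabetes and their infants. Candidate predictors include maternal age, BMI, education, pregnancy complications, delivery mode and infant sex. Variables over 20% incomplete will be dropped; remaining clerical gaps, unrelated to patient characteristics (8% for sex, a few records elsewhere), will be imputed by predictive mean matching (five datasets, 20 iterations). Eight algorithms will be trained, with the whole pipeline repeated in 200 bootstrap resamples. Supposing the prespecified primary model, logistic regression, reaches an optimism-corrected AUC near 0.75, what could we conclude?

An AUC responds to how well predictions rank infants with pneumonia above those without, so I'm asking what could produce 0.75 without real information.

Could imputation distort the predictors enough? Predictive mean matching borrows observed values, and these gaps are unrelated to patient characteristics, so distributions should be preserved. Sex is missing for only about 26 infants, with little missing elsewhere. Even imputing those poorly would change one predictor in a small minority, probably moving the AUC by roughly a hundredth or less.

Overfitting could be larger with 328 records, particularly if cases are few. However, repeating the whole pipeline in the bootstrap estimates that optimism, and prespecifying logistic regression avoids picking the luckiest of eight algorithms. With uninformative predictors, I'd expect a corrected value near 0.5, perhaps somewhat above, but hardly 0.75.

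I'd conclude that these variables give moderate, internally validated discrimination in this gestational diabetes population: a randomly chosen affected infant outranks an unaffected one about three times in four. With several dozen cases, the uncertainty would be roughly 0.07 either way. That justifies assessing calibration and validating externally, though it doesn't yet establish clinical usefulness or causation.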